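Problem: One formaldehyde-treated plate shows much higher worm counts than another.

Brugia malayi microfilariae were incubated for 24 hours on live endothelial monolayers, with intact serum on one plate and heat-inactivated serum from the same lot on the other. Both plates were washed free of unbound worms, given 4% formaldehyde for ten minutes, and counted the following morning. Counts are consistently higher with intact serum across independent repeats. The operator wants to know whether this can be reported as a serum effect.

Fixation causes trouble when endothelium is fixed before the worms are added, usually to make an inactive control. It can then raise adherence tenfold or more, apparently by altering the surface. Questions about cell activity therefore need unfixed, azide-treated cells whose inactivity has been verified. The evidence is narrow and laboratories report mixed results, so anyone using prefixed cells should check them against live and azide-treated cells.

Here, the formaldehyde went on after the unbound worms had been removed. All attachment took place on live cells, and no free worms remained to bind to the fixed surface. No azide arm is needed, and the usual analysis applies.

1. Confirm that both plates received the same inoculum, serum concentration and washes.

2. Inspect the monolayers for comparable coverage, and check the records for normal worm motility before fixation. If coated cell-free wells were included, their counts should be low, because damaged worms stick to plastic.

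3. Average the replicate wells for each serum condition within each independent experiment. Wells from a single run do not count as independent repeats.

4. Calculate d = ln(intact serum count/heat-inactivated serum count) for each experiment.

5. Across n experiments, exponentiate mean(d) to estimate the attachment ratio. Exponentiate mean(d) ± t × SD(d)/√n for its 95% confidence interval, using n − 1 degrees of freedom.

6. If the interval lies above one, report that attachment is greater with intact serum. State in the methods that fixation followed the final wash.

This direction is expected, because intact serum promotes attachment through complement C3 and heating lowers that activity. Heating also affects other proteins, so this comparison alone does not identify C3 as the cause. Continue preserving the plates as before.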